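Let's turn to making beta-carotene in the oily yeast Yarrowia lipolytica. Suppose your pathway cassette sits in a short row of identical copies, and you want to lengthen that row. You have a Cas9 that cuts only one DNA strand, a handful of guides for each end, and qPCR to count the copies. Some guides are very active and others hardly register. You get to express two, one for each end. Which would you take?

Most of you picked the two most active. But two strong nicks can fall short of their sum, or fail altogether, whereas a feeble guide can multiply what a strong one achieves. So make the ends unequal. Measure each guide alone, right where it will act, because position changes strength. Put a strong one opposite one about a third to half as effective, try a feeble partner too, and keep whichever pair adds most copies per generation. The evidence is limited and comes from baker's yeast, so test your original pick alongside.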